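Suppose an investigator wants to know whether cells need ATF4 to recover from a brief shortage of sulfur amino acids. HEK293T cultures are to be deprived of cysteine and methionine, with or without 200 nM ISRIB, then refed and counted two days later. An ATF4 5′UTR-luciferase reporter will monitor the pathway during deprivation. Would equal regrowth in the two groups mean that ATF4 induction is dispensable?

Luminescence comes from luciferase translated under the control of the ATF4 leader, so it reports on ATF4 indirectly. During ER stress, ISRIB blocks induction of reporter and native protein alike. During cysteine/methionine deprivation, it cancels the modest reporter rise but removes only part of the induced ATF4. Equal regrowth could therefore depend on the protein that remains.

Immunoblot endogenous ATF4 in parallel cultures during the deprivation period, including fed cells for the baseline and tunicamycin with and without ISRIB to verify drug activity. If induced protein persists, report partial inhibition and deplete ATF4 directly before judging it dispensable.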